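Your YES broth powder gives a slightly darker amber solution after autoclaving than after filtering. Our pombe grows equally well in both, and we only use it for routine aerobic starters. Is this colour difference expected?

Yes, that's expected. During autoclaving, glucose reacts with amino compounds in the yeast extract and supplements (the Maillard reaction), which deepens the amber colour. Filtered medium never gets that heat, so it stays paler. As your pombe grows equally well in both, either is fine for routine starters, and you can carry on with whichever is more convenient.

If you'd like to keep the colour consistent between batches, these habits help:

1. Autoclave at 121 °C for about 15 minutes for ordinary bottle sizes, and unload once it's safe, since sitting hot adds to the browning.
2. Sterilise each bottle only once.
3. Blank OD readings with the batch the cells grew in, because darker medium absorbs slightly more.

Filtering through 0.22 µm is the better option if you later need paler, more reproducible medium for sensitive growth comparisons. I'd only remake a batch if it came out dark brown, turned cloudy or gave noticeably slower growth.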